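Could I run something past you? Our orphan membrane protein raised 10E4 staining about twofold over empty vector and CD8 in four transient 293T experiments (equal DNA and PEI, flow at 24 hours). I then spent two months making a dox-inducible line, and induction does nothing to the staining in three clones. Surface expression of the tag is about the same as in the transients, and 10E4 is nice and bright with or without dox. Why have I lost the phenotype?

My best bet is that the phenotype depends on PEI. PEI complexes bind heparan sulfate and are internalised with it, so they may have lowered staining in your controls. Equal PEI doesn't cancel this: a protein that limits that loss or speeds recovery would look like an increase over both vector and CD8, yet do nothing in your inducible line.

I'd test three possibilities in one experiment:

1. PEI lowered the baseline. Stain untouched 293Ts beside your usual three transfections at 24 hours. Run the same three with Lipofectamine, checking that tag expression is similar and that its vector control matches untouched cells, since lipids can bind heparan sulfate too. Also give one clone PEI plus empty vector, with and without prior induction. If vector and CD8 fall below untouched cells with PEI, and your protein helps only after PEI, you have your explanation. Report that as protection from PEI-induced loss.
2. Leaky expression already gives the full effect. Compare tag and 10E4 staining in uninduced clones and parental cells. If both are raised, passage in tetracycline-free serum and retest.
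3. The bright signal is at a ceiling. Check that it's on scale, then titrate 10E4 on equal cell numbers, since limiting antibody can hide an increase.

Harvest everything with EDTA and compare background-subtracted medians. Look at your old files first, as any stained, untransfected sample could give you a lead today.

If none of these fits, induce for 72 to 96 hours and try a lentiviral pool to avoid clonal effects. Hold off making more clones until you've seen the increase without PEI.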